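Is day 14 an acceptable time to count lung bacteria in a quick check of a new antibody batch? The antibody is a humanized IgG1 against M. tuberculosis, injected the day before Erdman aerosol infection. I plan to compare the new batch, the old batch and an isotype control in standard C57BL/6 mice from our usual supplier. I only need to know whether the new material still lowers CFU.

Yes, keep day 14. That date becomes doubtful in mice whose Fcγ receptors have been replaced with human ones. Their untreated lung burdens can lag behind wild-type at two weeks, which favors a three-week harvest with a second dose midway. In your experiment only the antibody is humanized. The mice are ordinary C57BL/6, for which two weeks is workable, so you have no such reason to extend it. Infect all three groups in one run and compare each batch's log10 lung CFU with the isotype control.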